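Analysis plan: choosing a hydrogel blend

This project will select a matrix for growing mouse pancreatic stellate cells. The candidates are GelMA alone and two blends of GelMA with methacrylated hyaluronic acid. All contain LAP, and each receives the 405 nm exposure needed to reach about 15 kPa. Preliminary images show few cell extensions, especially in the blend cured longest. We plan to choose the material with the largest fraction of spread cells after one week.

Test every material with and without N-acetylcysteine pretreatment, and assess survival before spreading. Treat attached cells with 5 mM in medium for two hours at 37 °C, using a 1 M stock adjusted to pH 7. Follow with three PBS washes so that carryover does not inhibit curing. Then harvest, suspend at one million cells/mL, and crosslink immediately.

Ranking by shape alone would confuse matrix suitability with injury during casting. Even seemingly gentle activation of LAP can be lethal to these cells, presumably through radical damage, and our candidates receive unequal exposures. We could therefore reject a good material because its cells were killed on the first day.

For each candidate, record LAP concentration and light dose, calculated as mW/cm² multiplied by seconds to give mJ/cm². On day 7, report the live fraction from live/dead staining, followed by spreading among living cells. Better survival and networks after pretreatment would point to curing injury.

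The protection is incomplete and is established only for 10% GelMA at roughly 10–20 kPa. Confirm both benefit and final stiffness in each blend.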